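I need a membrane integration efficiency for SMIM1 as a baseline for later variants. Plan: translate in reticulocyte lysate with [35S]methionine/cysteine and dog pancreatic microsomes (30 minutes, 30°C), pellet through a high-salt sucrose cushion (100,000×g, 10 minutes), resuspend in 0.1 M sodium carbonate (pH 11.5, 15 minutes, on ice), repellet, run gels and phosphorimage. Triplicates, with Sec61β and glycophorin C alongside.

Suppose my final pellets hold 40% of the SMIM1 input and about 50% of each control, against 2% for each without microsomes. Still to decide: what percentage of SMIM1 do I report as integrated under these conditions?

High salt and carbonate remove most peripheral protein, while the 2% recovered without microsomes shows that aggregation contributes little. Subtracting that background leaves 38% for SMIM1 and about 48% for each control.

Protein trapped in the lumen could masquerade as integrated, but a substantial error would require much of the SMIM1 to cross the membrane completely and then escape extraction. Carbonate opens microsomes and releases most soluble contents, and SMIM1 has a hydrophobic tail anchor with no cleavable signal peptide, so there is little reason to expect a free luminal pool.

Membrane loss during the two spins could cause an underestimate. However, normalising to the controls, which gives about 79%, would assume that they integrate completely and that half the membranes are lost. Incomplete insertion is normal in lysate, so the controls show that the microsomes work without providing a recovery correction.

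The figure to report is about 38% of input SMIM1 integrated, defined as background-subtracted, carbonate-resistant material and uncorrected for membrane recovery. The raw 40%, the 2% background and the controls' corrected 48% should accompany it as the baseline for the variants.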